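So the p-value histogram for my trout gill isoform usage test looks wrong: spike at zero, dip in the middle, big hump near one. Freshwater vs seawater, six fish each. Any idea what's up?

My best bet is real salinity effects in the spike, plus many uninformative transcripts in the hump. That usually makes the test conservative. First check that you plotted raw p-values, then split the histogram by count and isoform proportion.

1. If the hump is mostly rare isoforms, or those near 100% usage, filter and refit. Require 10 reads and 10% usage in at least six fish, and 10 reads per gene in all twelve. Then drop genes with only one isoform left.

2. If it persists at high counts, variance may be inflated by sex, batch, an outlier or uneven gill dissection. Run a PCA on the proportions and add any explanatory covariate, provided it isn't confounded with salinity.

3. If it concentrates in similar isoforms or salmonid duplicate genes, ambiguous read assignment may be distorting the dispersions. With Salmon, generate 100 Gibbs samples, divide counts by the overdispersions from edgeR's catchSalmon, and test with diffSplice (edgeR 4.6 or later). This doesn't help every dataset, so check that the t-test histogram flattens.

You want a spike on a roughly flat floor. If the hump remains, try satuRn and inspect its empirical null diagnostic, or test junction counts with LeafCutter. Give satuRn undivided counts, since division can worsen its ranking, and bear in mind that its empirical p-values may detect little with six fish per group. A small residual hump is fine.

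Before trusting the spike, shuffle the labels a few times with three fish from each treatment per group. It should largely vanish. If it doesn't, suspect outliers or tank effects.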